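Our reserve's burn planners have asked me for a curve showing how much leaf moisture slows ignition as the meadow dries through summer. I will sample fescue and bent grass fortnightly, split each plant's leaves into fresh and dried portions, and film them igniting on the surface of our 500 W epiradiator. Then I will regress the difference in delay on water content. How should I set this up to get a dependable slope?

Your slope depends on both delays being measurable. On the disc surface, fine grass may flame immediately whether fresh or dry. Subtracting two near-zero times would then suggest that moisture hardly matters, and faster filming is unlikely to help.

Support the leaves on 2-mm wire mesh roughly 1 cm above the heater. Start with 370–400 °C, measured by thermocouple on the bare mesh, and vertical airflow of 0.1 m/s. Portions of 0.2 g, cut to 2 cm, should take a few seconds.

Support for these values is thin, so test your extremes first. Dried fescue must ignite well after placement ends, and your greenest leaves must still flame. Move the mesh up for instant ignition or down for smouldering, then leave it there all summer.

Burn sealed fresh material within 48 hours. Dry its counterpart at 70 °C for 48 hours or longer. Regress fresh delay minus dry delay on (fresh mass − dry mass)/dry mass, allowing for species and sampling date.

Tell the planners that the curve describes leaf ignition. Predicting how tussocks burn requires whole-plant tests.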